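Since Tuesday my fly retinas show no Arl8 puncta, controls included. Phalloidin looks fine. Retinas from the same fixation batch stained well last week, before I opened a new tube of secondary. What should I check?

The new tube of secondary is the likeliest culprit. The same fixation batch worked last week, and good phalloidin shows that the tissue is intact, although it says little about the antibody steps.

Check these in order:

- Read the label. The secondary must recognise your Arl8 primary's host species, and its isotype if relevant. Confirm the fluorophore too, since a 647 conjugate will look blank with 568 settings.
- Check the dilution and storage. The new stock may be more dilute, incorrectly reconstituted or simply bad. Most work at 2 to 4 µg/ml, or 1:500 to 1:1000 from a 2 mg/ml stock.
- Reimage last week's good slide with the saved settings. If that is also blank, look at the laser and detection window before staining anything.
- Ask whether the primary aliquot or buffer also changed. A failed primary looks identical, and too little detergent can exclude antibodies while still admitting phalloidin. Use a fresh aliquot and remake the buffer with your usual detergent, typically 0.1 to 0.3% Triton X-100.

The deciding experiment is to incubate control retinas together in primary, then split them between the new secondary and the old tube, or a proven one borrowed from a neighbour. About five retinas each is enough. Run a third group with fresh primary, fresh buffer and the proven secondary to save yourself another round.

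If only the new secondary fails, replace it and send the supplier the lot number and paired images. If only the third group works, the primary or buffer was at fault. If all three fail and the microscope is fine, fix fresh retinas, because stored tissue can lose antigenicity while its actin still stains well.

Hold back valuable mutant samples until the controls work again, and in future keep a few microlitres of each old antibody to test alongside its replacement.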